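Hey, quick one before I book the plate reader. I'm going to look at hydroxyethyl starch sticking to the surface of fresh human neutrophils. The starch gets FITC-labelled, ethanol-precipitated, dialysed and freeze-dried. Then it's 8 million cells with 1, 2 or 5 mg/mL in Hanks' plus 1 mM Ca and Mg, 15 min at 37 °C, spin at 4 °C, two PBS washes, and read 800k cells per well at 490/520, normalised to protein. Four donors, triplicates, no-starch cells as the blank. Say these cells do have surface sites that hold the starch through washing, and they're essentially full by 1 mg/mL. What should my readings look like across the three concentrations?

The 37 °C incubation caught my eye, because neutrophils can take material in and a plate reader counts the whole cell. To spoil your curve, though, uptake would have to rival the surface signal. Dissolved starch isn't a particle that they would phagocytose, there's no serum or stimulant present, and fresh resting cells drink very little in 15 minutes, roughly a fraction of a percent of their volume. Any fluorescein reaching acidic endosomes is also dimmed. Provided the bound starch gives a solid signal, I'd expect that to add only a slight upward tilt, and internalising starch that is already bound would mostly just relocate the same fluorescence.

So you should see a plateau. Fluorescence per unit protein should be clearly above the no-starch blank at 1 mg/mL and about the same at 2 and 5 mg/mL, nowhere near a 1:2:5 ratio. The height may differ between donors, so average the triplicates and compare concentrations within each donor. The rising part of the curve lies below 1 mg/mL. Go ahead and book the reader.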